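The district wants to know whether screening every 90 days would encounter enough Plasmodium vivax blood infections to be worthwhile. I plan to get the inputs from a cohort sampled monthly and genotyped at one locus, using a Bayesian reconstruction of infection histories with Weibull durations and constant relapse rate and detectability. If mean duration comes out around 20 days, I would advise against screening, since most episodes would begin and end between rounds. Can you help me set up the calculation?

Single-locus vivax data, when simulated and then fitted with this model, consistently yield blood-stage durations and times to relapse below the true values. Your advice depends directly on duration, and too low a figure would make screening look less useful than it is. Test that input first.

1. Fit the cohort. Save the mean duration d, Weibull shape k, detectability, and the acquisition, relapse and liver-clearance rates.

2. Simulate a few cohorts from those values, matching your enrolment and visit dates. Draw durations with scale s = d/Γ(1+1/k).

3. Do the same with a mean about three times as long, which is 60 days if your estimate is 20. This is the decisive step, because it asks whether infections long enough to favour screening would be reported as brief.

4. Refit all of them with the priors used for the real data. Compare estimated duration and time to relapse with the known values. Agreement after thinning your real visits cannot replace this, as both answers could be low.

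5. Calculate the fraction of episodes that overlap a screening round. For rounds T days apart and episodes starting evenly through time, it is (1/T) times the integral of exp[−(t/s)^k] from t = 0 to T. With T = 90 and k = 1, this gives about a fifth for a 20-day mean and about half for a 60-day mean. An imperfect screening test will find fewer.

6. Let the refits determine your advice. If both scenarios are recovered, calculate the fraction across your posterior draws and use it with its interval. If substantial errors run both ways, tell the district that duration is poorly identified and gives no bound on the fraction.

If the refits come back short, give duration as a probable lower bound, and the overlap fraction likewise for the fitted shape. That does not correct either number, and their upper credible limits are not ceilings. Should the district need more than a bound, the first thing to try is multilocus genotyping with a model of parasite relatedness, an unproven remedy that must pass the same simulations. In the meantime, supply the bound and do not reject screening on the strength of the 20-day figure.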